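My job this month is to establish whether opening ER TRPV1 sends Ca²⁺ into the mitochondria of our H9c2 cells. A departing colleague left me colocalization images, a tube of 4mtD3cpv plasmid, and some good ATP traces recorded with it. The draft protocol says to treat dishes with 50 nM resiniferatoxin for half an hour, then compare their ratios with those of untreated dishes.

How big a signal should I expect? Probably a tiny one, since SERCA will be retrieving Ca²⁺ while it seeps out. Those ATP traces only prove that 4mtD3cpv sees large releases. With the matrix resting near 0.1 µM, I would rather have mito-R-GECO1, whose reported Kd is about 0.14 µM, than a ratio from a probe near 0.6 µM.

The half-hour treatment must go too. By then the early rise can have turned into a drop, and I would get the direction wrong. Nor can I trust 50 nM, so I will titrate toward 10 µM against an ER sensor.

Two days after transfection, I will take frames every 5 seconds in Ca²⁺-free buffer with 1 mM EGTA. I will record baseline, several minutes of agonist, and finally 1 µM ionomycin. Each cell's background-subtracted change, divided by its baseline, gets compared with vehicle at matching times.

The evidence for this probe choice is narrow, and alkalinization could imitate a response, so I also need matrix pH recordings and a TRPV1 knockdown.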